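Can a sensible quality filter throw away what you most need? In computational drug screening, receptor models are often kept only if they hold a reference molecule in its crystallographic pose. Yet a model with an odd pose can be best at finding active compounds, possibly because its pocket suits other chemistry. Only benchmarking the odd models reveals this. In general, judging by resemblance to an ideal removes valid cases that depart from it.

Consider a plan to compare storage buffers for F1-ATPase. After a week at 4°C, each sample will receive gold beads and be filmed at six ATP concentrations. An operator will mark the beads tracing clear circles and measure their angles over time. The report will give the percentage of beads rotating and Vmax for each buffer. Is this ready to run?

The circle corresponds to the crystallographic pose, and the unmarked blobs to the untested models. Many blobs are turning, so the rotating percentage will be too low, and a good buffer could appear damaging. It is also a particular fact of this assay that clear circles can be slow. Vmax may fall short by around a fifth even with an ordinary Km and an excellent fit.

The analysis should change first. Unusual receptor models can enter the standard benchmark, but blobs cannot simply enter angle tracking, which undercounts their turns. Instead, calculate each bead's two-sided power spectrum from x + iy and subtract reverse from forward power, cancelling nonrotational noise on average. Excluding slow drift, require the difference to reach 15% of total power, and raise this threshold if ATP-free beads pass. Count the accepted beads for each buffer, and obtain their speeds from Gaussian fits to the difference spectra.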